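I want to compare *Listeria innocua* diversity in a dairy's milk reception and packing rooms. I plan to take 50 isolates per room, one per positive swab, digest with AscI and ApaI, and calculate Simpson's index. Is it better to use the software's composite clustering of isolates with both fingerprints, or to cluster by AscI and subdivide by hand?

**Best answer:** The composite route has an all-or-nothing admission rule. Such rules change proportions when their rejects belong mostly to one class. In modelling, for instance, a pocket score calibrated on soluble proteins throws out many real drug-binding sites in membrane receptors.

Here the rejects can be whole clones, because some *L. innocua* strains, including dominant residents, yield good AscI fingerprints but none usable with ApaI. Remove a room's dominant clone and that room looks falsely diverse, which could reverse your comparison.

Take the second route, starting with every acceptable AscI pattern. Give each failed ApaI digest one more attempt from a fresh plug, alongside a strain that ApaI cuts. If that control works and the plug cuts with AscI, score a second failure as "ApaI non-typeable". Subdivide by ApaI pattern or that status, then calculate the index.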